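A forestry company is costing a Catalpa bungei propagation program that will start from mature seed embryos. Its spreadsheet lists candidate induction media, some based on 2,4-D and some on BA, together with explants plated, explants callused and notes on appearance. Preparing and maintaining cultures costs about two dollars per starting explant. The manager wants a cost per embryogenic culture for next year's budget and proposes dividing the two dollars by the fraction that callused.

The callused fraction is the sum of green, yellow and brown fractions: T = G + Y + B. With these embryos, 2,4-D and scant cytokinin mainly feed B, which becomes necrotic. Thus T can be substantial while output is zero. The known productive route begins with G and requires three successive events.

First, an explant forms compact green callus in darkness on MS with 1.5 mg/L BA and 0.2 mg/L NAA. The probability G is somewhat above one half.

Second, that callus becomes yellow-green under light on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. This probability, p, is somewhat below one half.

Third, it becomes embryogenic on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. This probability, q, is around one sixth.

Each probability is conditional on the previous event, so without dividing callus, yield = G × p × q ≈ 1/24. The cost is therefore $2/(Gpq), or roughly $50 per culture. Variation among genotypes is unknown, so measure all three fractions locally before fixing the budget.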